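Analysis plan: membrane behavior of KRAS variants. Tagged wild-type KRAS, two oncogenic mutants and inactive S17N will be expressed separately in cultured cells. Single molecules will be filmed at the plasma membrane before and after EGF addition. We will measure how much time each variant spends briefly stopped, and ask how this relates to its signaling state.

A quick ranking that equated stopping with activity could label S17N the strongest signaler. Stops report binding to any slow partner, including upstream activators. After EGF, the exchange factor SOS1 is trapped about twice as much as the effector BRAF. S17N holds SOS1 tightly, so it may exceed even the oncogenic mutants.

We will therefore track both partners under the same stimulation. Expected trapping is roughly Σ pᵢfᵢ, the share of time in each free or bound state multiplied by that state's trapped fraction, summed over states. Serum-starved wild-type will be the low reference.

At matched times, we will report trapped time divided by tracked time, event frequency and zone size distributions. We will measure GTP loading by pull-down and test SOS1 colocalization against an inert membrane protein. High trapping with low loading and SOS1 colocalization will be read as probable unproductive upstream binding.

Findings differ between laboratories, and the effect may need strong SOS1 recruitment. We will check it in our cells and deplete SOS1 before claiming causation.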